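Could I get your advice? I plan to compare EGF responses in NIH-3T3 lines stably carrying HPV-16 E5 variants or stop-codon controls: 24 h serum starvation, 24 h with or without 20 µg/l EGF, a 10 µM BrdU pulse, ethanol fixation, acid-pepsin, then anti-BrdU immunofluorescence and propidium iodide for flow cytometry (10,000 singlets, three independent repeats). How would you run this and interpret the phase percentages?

My first thought is whether flow cytometry could miss stimulation that tritiated thymidine would reveal. Both labels enter replicating DNA, but thymidine counts combine cell number, synthesis rate and precursor uptake, whereas BrdU flow counts the cells replicating. I would miss an effect only if E5 mainly sped synthesis without changing that fraction. Enhanced EGF signalling should chiefly recruit cells out of G0/G1, which is what this measures. With 10,000 singlets, counting error at 20% is about 0.4 percentage points, so sensitivity is ample.

Next I ask what else differs between the lines. If E5 cells grow denser or arrest less completely, they start from a different place, and that won't cancel against the stop-codon controls. It could shift the percentages by several points, but the wells without EGF reveal baseline differences, and matched subconfluent plating limits crowding.

I also wonder whether faster cells could have left S phase by 24 hours. Entry begins at roughly 12 to 16 hours and is spread out, so I expect plenty still to be replicating, and G2/M will help show those that have moved on.

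I would run it as planned, pulsing for the final 30 to 60 minutes in the existing medium so that no fresh serum is introduced. I would keep cell numbers and acid-pepsin treatment identical, neutralize thoroughly, add RNase with the propidium iodide, and set the gate using a sample without BrdU. BrdU-positive events are S phase, while negative 2N and 4N events are G0/G1 and G2/M. For each line I would calculate the EGF-induced change, then compare that with the controls. Active E5 should give a larger rise in S phase, or S plus G2/M, with a matching fall in G0/G1. An increase already present without EGF indicates reduced growth-factor dependence, and a control-like profile indicates no detectable activity, provided the variant is expressed.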